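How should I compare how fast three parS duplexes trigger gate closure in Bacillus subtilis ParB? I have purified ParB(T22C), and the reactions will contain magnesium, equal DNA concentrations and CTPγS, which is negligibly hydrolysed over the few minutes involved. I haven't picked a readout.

Inferring a rate from the amount in one state can fail if molecules leave it quickly. The IL-10 receptor, for example, is rarely seen in autophagy-marked compartments, probably because each contact is fleeting. ParB in cells poses that problem: hydrolysis presumably reopens gates so fast that T22C barely cross-links, even though plenty has loaded.

That loss requires hydrolysis, which your nucleotide effectively removes. Clamps that close will accumulate, so the early rise in closed protein reports closure.

Ordinary gate cross-linking is therefore the right choice. Start each reaction by adding DNA, withdraw samples at short intervals, treat each briefly with BMOE and quench. Run SDS-PAGE, plot dimer as a fraction of total ParB, and compare the initial slopes for your three duplexes.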